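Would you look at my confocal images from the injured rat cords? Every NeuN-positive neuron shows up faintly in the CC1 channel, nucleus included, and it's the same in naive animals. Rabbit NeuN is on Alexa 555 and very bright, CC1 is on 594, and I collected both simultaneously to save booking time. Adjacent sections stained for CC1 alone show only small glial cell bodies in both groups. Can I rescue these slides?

Probably, yes. This looks like Alexa 555 bleeding into your 594 channel. Their spectra overlap substantially, the signal copies NeuN right into the nucleus, and it disappears when you omit the NeuN stain.

Reimage sequentially, exciting CC1 with a 594 nm laser if available and collecting at roughly 620 to 680 nm. Collect NeuN at about 565 to 585 nm with low laser power. Sequential scanning alone won't help if both tracks use the 561 line, because it excites both dyes.

To confirm, image a section stained only for NeuN at your original settings. Faint neurons in the CC1 channel establish bleed-through, and should vanish with the new settings. If that control is clean, check whether your 594 secondary recognises the rabbit primary by leaving out only the CC1 antibody, and switch to a highly cross-adsorbed secondary if it does.

Without a suitable laser, use spectral unmixing, with single-stained references and an unstained section for autofluorescence. Controls taken at the original settings may also let you correct your existing images, provided nothing is saturated, though I'd reacquire for intensity measurements.

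Keep the slides dark at 4°C meanwhile. Next time, put NeuN on 488 and CC1 on 647, and dilute the NeuN further. That pair can often be collected simultaneously, so you could still save booking time.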